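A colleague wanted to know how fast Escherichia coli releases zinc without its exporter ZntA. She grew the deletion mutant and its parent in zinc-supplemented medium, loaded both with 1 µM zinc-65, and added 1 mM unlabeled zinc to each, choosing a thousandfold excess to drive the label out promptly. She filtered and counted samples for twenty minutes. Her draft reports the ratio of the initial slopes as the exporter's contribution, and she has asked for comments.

The ratio cannot be interpreted yet, because the chase is also a zinc dose. A concentration the parent tolerates may flood the mutant, inhibiting it and diluting the tracer that competes for its remaining exporters. Near a strain's tolerance limit, a tenfold stronger chase can lower measured efflux by a third or more, which would exaggerate ZntA's contribution.

She should first measure each strain's half-inhibitory concentration for growth (IC50) in her medium. She should then repeat the chase at several doses, starting near a tenth of the lower IC50 and reducing the tracer if needed to keep a large excess. Parallel cells should go to ICP-MS before and after each chase, since counts cannot reveal unlabeled zinc.

Next, she should fit C(t) = C0 × exp(−kt) and compare k and retained label alongside unchased controls. Any dose that slows label loss while total zinc soars is an overload, and she should use a lower one. The evidence for this slowdown is narrow, so her own dose series should decide the matter.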